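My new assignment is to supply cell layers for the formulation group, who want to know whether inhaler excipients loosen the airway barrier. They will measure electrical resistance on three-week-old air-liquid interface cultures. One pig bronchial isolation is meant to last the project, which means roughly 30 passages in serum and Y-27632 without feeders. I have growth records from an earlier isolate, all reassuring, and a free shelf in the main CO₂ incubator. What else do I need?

Ordinarily I would take that shelf and monitor growth, but thirty passages in room air yield healthy-looking cells that almost always detach within about two weeks of airlift. Changing oxygen then is too late. I need an incubator at 2% O₂ from isolation through the last flask. Only differentiation will happen at ambient oxygen, with 10 µM Y-27632 kept throughout. Since the evidence is slim, I will verify that untreated inserts at the final passage hold their resistance for three weeks before anyone blames an excipient for a leak.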